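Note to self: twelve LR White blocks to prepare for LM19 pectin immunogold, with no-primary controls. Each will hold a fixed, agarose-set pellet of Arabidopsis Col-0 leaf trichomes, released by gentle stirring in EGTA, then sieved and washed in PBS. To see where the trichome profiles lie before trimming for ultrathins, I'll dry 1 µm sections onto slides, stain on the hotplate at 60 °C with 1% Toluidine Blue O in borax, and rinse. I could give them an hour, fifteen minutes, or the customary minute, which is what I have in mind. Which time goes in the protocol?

The stain only has to show where trichome profiles lie in the block face. If blue or purple outlines appear after a minute, the alternatives are folds, dried dye, agarose and stray leaf fragments. Sieving removes most leaf debris, agarose generally gives a faint, diffuse background, and neither folds nor precipitate resemble large, thick-walled rings and branch profiles. Confusion serious enough to misdirect trimming is unlikely.

If a section looked empty, understaining would be one explanation. EGTA removes calcium and can release some pectin, which supplies binding sites for the dye, and mature trichomes have large vacuoles that will remain pale. Gentle chelation should nevertheless leave their thick walls with ample stainable material, and an outline is all that is needed. Any pectin loss bears more on interpreting LM19 labelling than on finding the cells. Poor dye entry is also unlikely, because LR White is hydrophilic, the section is only 1 µm thick, and hot, alkaline 1% Toluidine Blue acts within seconds to a minute. An empty section would more probably mean that the knife had not yet reached the trichomes in the agarose. That calls for cutting deeper, which is exactly the information these survey sections are meant to supply.

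Fifteen minutes or an hour would offer little in return for the wait. At 60 °C the drop would tend to dry, leaving precipitate and darker background that could obscure the walls, and the delay would recur with each round of sections from twelve blocks. There is no benefit for the immunogold either, since it uses separate ultrathin sections that never meet the dye. A timing trial is unnecessary when each slide is inspected immediately and staining uses up nothing further from the block.

Write the customary one minute at 60 °C into the protocol.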